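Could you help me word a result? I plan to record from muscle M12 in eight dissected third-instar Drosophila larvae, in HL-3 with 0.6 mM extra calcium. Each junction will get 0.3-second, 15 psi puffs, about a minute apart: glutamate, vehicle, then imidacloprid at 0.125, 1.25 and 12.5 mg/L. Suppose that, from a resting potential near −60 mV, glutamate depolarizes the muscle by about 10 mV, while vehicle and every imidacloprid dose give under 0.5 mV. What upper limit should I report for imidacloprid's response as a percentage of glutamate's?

The limit comes from dividing the largest response you could have missed by the glutamate response, so 0.5 mV divided by 10 mV gives 5%.

Since glutamate comes first, that comparison assumes the muscle is still responsive when the imidacloprid arrives. Five puffs a minute apart take only about four minutes, whereas larval preparations in HL-3 ordinarily remain usable for tens of minutes. Glutamate receptors recover from a brief puff within seconds or less, and two minutes pass before the first imidacloprid dose. To shrink a glutamate-sized response below 0.5 mV, the muscle would have to lose over 95% of its responsiveness in that time, which is implausible in a fibre holding near −60 mV. Rundown therefore gives you no reason to change the figure.

The result also fits the pharmacology. Imidacloprid acts on nicotinic acetylcholine receptors, which mediate transmission in the fly's central nervous system, while this junction uses glutamate. Because vehicle falls under the same threshold, present the number as a detection bound, without implying that you measured a small drug effect.

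You could write: "Glutamate depolarized M12 by approximately 10 mV, whereas vehicle and imidacloprid (0.125, 1.25 and 12.5 mg/L; 0.3-second puffs) each produced less than 0.5 mV (n = 8 larvae). Any depolarization evoked by imidacloprid was therefore **less than about 5% of the glutamate response**."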